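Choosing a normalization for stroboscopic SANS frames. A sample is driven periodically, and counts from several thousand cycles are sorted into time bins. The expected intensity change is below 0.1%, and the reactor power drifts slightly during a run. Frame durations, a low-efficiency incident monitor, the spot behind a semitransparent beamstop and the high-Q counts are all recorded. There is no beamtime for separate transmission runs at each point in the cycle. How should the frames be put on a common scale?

I'd normalize by frame duration. Over thousands of cycles, slow reactor drift affects every bin almost equally, while the monitor's counting noise could swamp your signal, since 0.1% precision already takes a million counts per bin.

1. Discard incomplete cycles and those with beam interruptions, then divide each bin's counts by its total live time.
2. Apply one run-averaged monitor and transmission factor for absolute scale.
3. Plot the monitor, beamstop and high-Q rates against phase. Ideally, all are flat within error.

Don't normalize by the beamstop spot unless its modulation matches the expected transmission change. Some wire detectors have a frame-locked response approaching 0.1% per pixel, which mimics changing transmission and can spread along the wires into low Q. Check with an identically cycled and framed blank, and subtract its variation about the cycle mean if significant.

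High-Q normalization suits changes in the amount of sample illuminated, provided that region has no structural response. Refolding event data at an unrelated period makes a good null test, but won't expose frame-locked artefacts.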